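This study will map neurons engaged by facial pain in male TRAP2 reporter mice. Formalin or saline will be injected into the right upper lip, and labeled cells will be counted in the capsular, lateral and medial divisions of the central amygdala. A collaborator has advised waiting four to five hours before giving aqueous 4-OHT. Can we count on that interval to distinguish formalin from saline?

Yes. In this preparation, that interval yields more labeled cells after formalin than after saline in all three divisions of the right central amygdala. An advantage over earlier dosing is not established here, although hind paw saline adds labeling at two hours in male TRAP1 mice.

We will analyze the right side separately, because the left responds little. Capsular predominance alone will not count as a response, since sparse saline labeling shares that pattern. We will dose both groups at five hours and compare formalin with saline in each division, using mice as replicates.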